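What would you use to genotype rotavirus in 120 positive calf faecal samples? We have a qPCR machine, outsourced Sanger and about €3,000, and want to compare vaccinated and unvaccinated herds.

I'd use conventional RT-PCR and Sanger sequencing of VP7 and the VP8* region of VP4. This gives G and P types and lets you compare field and vaccine strains within a genotype.

1. Choose samples across as many herds as possible. Calves on one farm usually share a strain, so the herd is your real replicate. Samples with Cq below about 30 type best.

2. Extract RNA from clarified 10% faecal suspensions with a viral RNA kit, including a blank in each batch.

3. Heat the RNA with primers at 95°C for five minutes and chill on ice before adding enzyme. Poor denaturation of the double stranded genome is a common cause of failure.

4. Run one step RT-PCRs on your qPCR machine, using Beg9 and End9 for VP7 (1,062 bp) and Con3 and Con2 for VP4 (about 880 bp), after checking their match to recent bovine strains. Start with 35 to 40 cycles and annealing around 50°C, and pilot a dozen samples.

5. Check products on a gel and sequence in one direction, adding the reverse for unclear or unusual results. Assign types with BLAST against reference strains. Expect mostly G6 and G10 with P[5] and P[11].

6. Retry failures with RNA diluted tenfold, then with alternative primers or a nested reaction. If strong positives amplify one gene but not the other, the primers may fit that strain poorly, so check their 3′ ends against each local genotype before repeating, and try a matched pair for any poor fit.

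Allow roughly €500 for extraction, €800 for RT-PCR and €1,200 for cleanup and 240 reads, leaving €500 for repeats. If quotes come in higher, type three or four calves per herd.

Genotype specific multiplex PCR is cheaper and better at revealing mixed infections, so use it for samples with double peaks, though primer mismatches can cause mistyping. Outsourced nanopore amplicon sequencing is better if mixtures prove common.

Record the vaccine product, calf age and colostrum management, and account for herd in the analysis. With only positive samples, you can test whether strains differ between the groups, but you can't estimate how well vaccination prevents disease.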